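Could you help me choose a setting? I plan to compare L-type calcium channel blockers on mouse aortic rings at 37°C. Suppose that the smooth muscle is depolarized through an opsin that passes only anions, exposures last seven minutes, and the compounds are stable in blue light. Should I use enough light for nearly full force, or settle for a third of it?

Photodegradation would be most people's concern, but your compounds tolerate the light.

Your design does resemble a troublesome one, since tension reports contraction without revealing what supplied the calcium. A second supply can conceal the loss of the first. With the cation channel ChR2, bright light apparently lets in enough calcium to sustain almost full force despite L-type block, and it alkalinizes the cells too. ChR2 users therefore need light-response curves with and without saturating nifedipine, to find where block abolishes contraction.

Those problems require an opsin that carries calcium or protons, and yours carries neither. It depolarizes smooth muscle by letting chloride out, so calcium must still enter through the cell's own channels, however many opsin pores open. Choose nearly full force for its larger signal, and compare plateau tensions against vehicle in the ordinary way.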